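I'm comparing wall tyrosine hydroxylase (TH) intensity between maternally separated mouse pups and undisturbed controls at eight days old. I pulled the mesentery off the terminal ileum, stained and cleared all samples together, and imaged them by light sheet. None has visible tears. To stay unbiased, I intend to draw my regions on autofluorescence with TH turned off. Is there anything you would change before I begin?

Pulling off the mesentery is what catches my attention, because outer muscle and myenteric plexus can follow it without leaving an obvious tear. That costs signal and barely shows in micrographs. Reconstruct each segment's surface in 3D first, and look all around for places where muscle gives way to submucosa. Measure solely where the myenteric and submucosal plexuses are both fully preserved. Blind yourself with coded filenames and turn TH back on, since you need it to follow and excise bright incoming bundles that would otherwise push up your mean.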